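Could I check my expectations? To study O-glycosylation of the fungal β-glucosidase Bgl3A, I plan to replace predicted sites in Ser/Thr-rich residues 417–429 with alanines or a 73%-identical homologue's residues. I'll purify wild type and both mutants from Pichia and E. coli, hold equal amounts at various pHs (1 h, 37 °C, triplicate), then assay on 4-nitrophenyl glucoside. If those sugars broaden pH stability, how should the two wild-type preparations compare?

Let's start with what each host gives us. Pichia can add O-linked mannose to that stretch, while ordinary E. coli leaves it bare, so we have the same sequence with and without sugars. We might worry that the substitutions alter folding, but neither wild type carries them, so they cannot affect this comparison. For the mutants, we can detect such effects by comparing the three E. coli proteins.

Next, we should ask what else the host changes. Pichia can also add N-glycans, and E. coli may fold a secreted fungal enzyme less efficiently. Inactive protein mostly cancels when we normalise each preparation to its own untreated activity. Other glycans could contribute stability, but they would have to be substantially destabilising to reverse the expected order, and we have no reason to assume that.

Then we have the buffers and tubes. Carried-over buffer can shift both catalysis and nitrophenol colour, Tris or residual imidazole can inhibit glucosidases, and dilute protein can stick to plastic. With both preparations exchanged into the same buffer, held at equal concentration, diluted into a well-buffered assay and stopped with carbonate, these effects should be small or shared.

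So, if those sugars broaden pH stability, we expect the Pichia wild type to retain activity over a wider pH range than the E. coli wild type. They should look similar near their most stable pH and separate at the acidic end, the alkaline end or both. We can assign that advantage to residues 417–429 if the mutations shrink it in Pichia while changing little in E. coli.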